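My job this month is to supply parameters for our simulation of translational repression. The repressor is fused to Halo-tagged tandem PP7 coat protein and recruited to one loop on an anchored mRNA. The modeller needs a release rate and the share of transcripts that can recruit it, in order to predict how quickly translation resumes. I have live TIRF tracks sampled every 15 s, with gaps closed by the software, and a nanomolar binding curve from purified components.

Neither source gives me the release rate. The coat protein alone leaves within seconds in cells and the loop keeps refilling, so those tracks probably chain many molecules together and would make simulated release far too slow. I will record our fusion sparsely labelled at 0.25 s intervals, fit the mean dwell τ with minimal bridging, exclude bleaching by varying power, and supply 1/τ. I expect roughly 0.3 per second, though the fusion could differ. For the recruiting share, I will separately count transcripts with an 8 s or longer visit during five minutes of 2 s frames.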